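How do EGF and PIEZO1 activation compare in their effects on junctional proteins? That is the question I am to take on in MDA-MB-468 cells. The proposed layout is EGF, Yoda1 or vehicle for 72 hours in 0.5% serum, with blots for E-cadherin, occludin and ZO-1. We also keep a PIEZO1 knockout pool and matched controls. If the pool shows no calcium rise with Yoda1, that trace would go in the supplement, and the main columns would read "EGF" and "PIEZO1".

That second heading claims more than the layout can show. In these cells and this serum, pooled knockout wipes out Yoda1's immediate calcium signal, yet the E-cadherin decrease at 72 hours is only partly reversed. I could end up comparing EGF with an effect that I can only partly pin on the channel.

I shouldn't presume the same for occludin or ZO-1, or even for E-cadherin in our hands. Results aren't uniform across labs, and Yoda1's slow effects often go when PIEZO1 goes. Each protein needs checking.

So I'll plate the pool beside its control, give both vehicle or our working Yoda1 dose, and blot all three proteins at 72 hours. For each, the response lost in the knockout is what I can credit to PIEZO1 and set against EGF.

Anything that survives might come from another target or from residual channel activity. I'd try validated null clones, beginning with E-cadherin, before writing "off-target". For now I'm renaming the column "Yoda1" and adding the knockout dishes.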